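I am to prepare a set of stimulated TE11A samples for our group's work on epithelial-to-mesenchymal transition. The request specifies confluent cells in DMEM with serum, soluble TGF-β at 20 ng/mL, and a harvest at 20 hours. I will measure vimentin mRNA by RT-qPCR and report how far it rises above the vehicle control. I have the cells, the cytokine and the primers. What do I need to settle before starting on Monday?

My number will come from a stimulus acting on a monolayer in a given medium, followed by a comparison of its vimentin mRNA with that of unstimulated cells. If the medium held the response back, even flawless qPCR would understate what the cells can do. So I should think about the medium first.

I know that this happens when washed human platelets are the stimulus. Confluent TE11A cells respond to them in ordinary serum-containing DMEM, but respond more strongly if 2 mM EGTA goes in just before the platelets. That amount of chelator roughly matches the calcium in DMEM, and more than 3 mM all but wipes out the induction. For a platelet experiment, I would use 2 mM as a matter of course.

My stimulus, however, is soluble TGF-β at 20 ng/mL. EGTA does not change the vimentin response of TE11A cells to that treatment. The cells, medium and readout look just like the platelet assay, but I have nothing to gain by chelating calcium, and no reason to spend wells on the comparison.

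That leaves me with a simple job.

1. I will check that the monolayers are confluent and assign replicate wells on one plate to treatment or vehicle.
2. I will give every well fresh DMEM with the same batch of serum.
3. I will add TGF-β to 20 ng/mL, and an equal volume of its vehicle to the controls.
4. At the requested 20 hours, I will rinse the wells and extract RNA from all of them together.
5. I will reverse-transcribe equal amounts of RNA and measure vimentin alongside our reference gene.
6. I will subtract the reference Ct from the vimentin Ct, take treated minus control to obtain ΔΔCt, and report 2^(−ΔΔCt) with the spread among replicates.

Monday's plate goes ahead in our usual DMEM.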